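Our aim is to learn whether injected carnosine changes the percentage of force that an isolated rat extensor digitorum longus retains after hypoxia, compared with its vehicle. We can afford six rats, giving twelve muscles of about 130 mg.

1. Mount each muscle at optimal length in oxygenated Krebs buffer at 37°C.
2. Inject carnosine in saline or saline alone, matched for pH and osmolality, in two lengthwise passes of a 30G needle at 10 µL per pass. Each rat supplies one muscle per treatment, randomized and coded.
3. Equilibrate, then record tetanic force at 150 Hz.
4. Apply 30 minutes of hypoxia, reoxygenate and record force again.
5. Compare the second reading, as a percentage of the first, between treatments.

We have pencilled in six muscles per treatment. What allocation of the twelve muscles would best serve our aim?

Two needle passes and 20 µL of fluid are a substantial insult to a 130 mg muscle, adding about fifteen percent to its volume. That tempts me to reserve some muscles as uninjected controls. But the aim is carnosine against vehicle, and both groups receive the same injury, pH and osmolality before the first reading. Uninjected muscles would answer a different question while breaking up the pairs that remove variation between rats.

The size of the muscle worries me more. An isolated muscle gets oxygen only by diffusion from the bath, which works reasonably well for a mouse EDL of about 10 mg or one from a very young rat. At 130 mg and roughly 30 mm long, this one has a radius of a little over a millimeter. At 37°C, I would expect oxygen to be consumed well before it reaches the center, even in thoroughly gassed Krebs. The core would then be hypoxic during equilibration and remain so during reoxygenation.

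Pairing does not remove that problem. Carnosine buffers acid, so it could affect the already hypoxic core and change the first force reading, which is the denominator of the outcome. The second reading would mix recovery from the intended thirty minutes with continuing deterioration. A difference could still be a real carnosine effect, but I could not confidently assign it to the imposed hypoxia, and severe rundown could hide a benefit. I am fairly sure the oxygen limitation is real, though less sure how quickly force would fall.

Smaller muscles would be better oxygenated, but the same needle would damage proportionally more of them. Cooling lowers oxygen demand without that cost, although it may not fully rescue the core and will make thirty minutes of hypoxia a milder challenge.

I would keep six muscles per treatment, paired within rats, and analyze the six paired differences, expecting to detect only a fairly large effect. I would run the bath at about 25°C, reporting the result as applying to that temperature, and require stable force over several spaced tetani before starting hypoxia.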